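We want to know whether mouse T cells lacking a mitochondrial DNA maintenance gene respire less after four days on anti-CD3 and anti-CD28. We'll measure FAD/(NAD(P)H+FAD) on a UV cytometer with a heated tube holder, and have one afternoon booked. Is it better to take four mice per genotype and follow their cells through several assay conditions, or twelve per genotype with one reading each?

Best answer: A single reading works only if you know which way the defect moves it, and the usual expectation comes from abruptly inhibiting healthy cells. With a permanent lesion, cells may reroute metabolism or never build their normal cofactor pools. Extra replicates would then sharpen a difference without telling you what it means.

Your T cells will go through their entire activation with the lesion. If they fail to gain NAD(P)H as controls do, their ratio could be higher, and you might report enhanced respiration in deficient cells.

This can happen in activated mouse B cells with impaired mitochondrial DNA replication, where NAD(P)H stays close to resting levels and the ratio exceeds that of controls despite lower respiration. The explanation is uncertain and reports from other labs are mixed. For T cells it is only a suspicion, and the shift could go either way.

Take the smaller design and use it to find out. Include resting and activated cells of each genotype, and hold aliquots for 45–60 minutes with and without glucose. Record both signals, then add oligomycin, titrating around 10 µM for your cells, and reread until stable. Respiring cells should gain NAD(P)H. If the mutants barely respond, suspect impaired respiration even if their baseline ratio is high, and verify it by oxygen consumption.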